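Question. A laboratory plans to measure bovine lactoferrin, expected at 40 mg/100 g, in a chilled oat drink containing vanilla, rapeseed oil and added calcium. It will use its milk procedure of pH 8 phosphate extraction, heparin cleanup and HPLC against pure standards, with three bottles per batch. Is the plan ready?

Model answer. A preparation is being moved to a new material, while its calibrants bypass preparation altogether. Anything the material retains, or prevents from being captured, will therefore be counted as never having been there.

Oat solids might retain lactoferrin, and calcium hinders its binding to heparin, so the drink could wrongly appear underdosed. This is only a suspicion. Plain phosphate suits many dairy foods, although laboratories get conflicting recoveries from partially hydrolysed formula, for untested reasons.

The laboratory should first spike the drink and measure recovery after two warm phosphate extractions. Below 90%, it should try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, considering two or three extractions at this low content. That recipe rests on one laboratory's dairy work, so it needs its own spike check in the oat drink.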